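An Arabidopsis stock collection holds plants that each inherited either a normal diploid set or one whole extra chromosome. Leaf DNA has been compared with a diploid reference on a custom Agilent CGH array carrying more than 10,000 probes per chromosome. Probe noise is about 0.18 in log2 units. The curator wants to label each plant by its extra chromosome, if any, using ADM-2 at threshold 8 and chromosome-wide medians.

Strict calling loses real variants when they occupy so few probes that their scores sit just above the permissive threshold of 6. Whether that matters here can be worked out from the signal.

A trisomic plant supplies three copies for every two in the reference, so the expected shift is log2(3/2) = +0.58. Averaging n probes reduces independent noise by √n, giving a score of roughly 0.58 × √n / 0.18. Four probes would score about 6.4 and be lost at 8. The events in this collection cover whole chromosomes, however, and 10,000 probes score above 300. Even a ratio compressed by half passes easily.

The curator should proceed as planned. Apply centralization and GC correction, call at threshold 8, and calculate each chromosome's median. Label a plant trisomic when one chromosome sits near +0.58 relative to the others along its length, and diploid when all five are level. Check the genome plots against a known diploid. Recovering calls of a few probes would change no label.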